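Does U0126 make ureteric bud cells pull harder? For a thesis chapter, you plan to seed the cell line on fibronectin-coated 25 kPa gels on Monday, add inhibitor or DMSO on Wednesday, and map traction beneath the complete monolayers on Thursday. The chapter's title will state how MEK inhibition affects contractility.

**What would a quick conclusion get wrong?** It would call higher traction in closed sheets a general rise in contractility. At about 80% confluence, these cells pull less with U0126 than without it.

**Which group accounts for the switch?** The controls do, with traction at 100% only around a third of that at 80%. Inhibited cells show no detectable change.

**How should Thursday's experiment look?** Seed two densities on Monday, dose equally, and measure both treatments at both coverages together. Compare the four absolute values, and give each coverage its own conclusion.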